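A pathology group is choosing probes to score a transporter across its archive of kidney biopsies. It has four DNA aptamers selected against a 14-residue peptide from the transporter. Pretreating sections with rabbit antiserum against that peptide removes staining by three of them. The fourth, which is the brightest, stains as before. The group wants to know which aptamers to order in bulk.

**Should the fourth be dropped as off-target?**

Not yet. Fourteen residues can hold two epitopes, and even polyclonal antibodies may cover only one.

**What would reveal a second epitope?**

Capture the antiserum's antibodies on protein A beads, load half with peptide, and wash. Add aptamer, wash, elute and quantify by real-time PCR. Greater recovery with peptide than without, while a blocked aptamer stays near background, supports separate sites.

**What else should precede ordering it?**

Check that a roughly 50-fold molar excess of soluble recombinant target reduces its tissue staining but spares an unrelated aptamer's.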